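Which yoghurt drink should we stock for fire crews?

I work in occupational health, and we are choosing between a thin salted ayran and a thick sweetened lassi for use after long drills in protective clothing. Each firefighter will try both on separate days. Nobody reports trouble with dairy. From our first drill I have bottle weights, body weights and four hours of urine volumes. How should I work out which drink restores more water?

Most people would subtract urine from intake and divide by intake. That tends to flatter the lassi. Heavy exertion can impair carbohydrate absorption, even in people comfortable with dairy, and sugar left in the gut keeps water with it. The resulting stool loss can cancel or reverse a saving in urine.

Add a toilet weighing to every drill. Have people empty their bladder into the collection bottle, then step on a sensitive scale before and after defecating. Note consistency, and ask next morning about diarrhoea, since symptoms may peak three to four hours into recovery.

Start from the water actually swallowed, leaving out the drinks' solids. Subtract urine, estimated sweat and breathing losses, and 75% of stool mass. Then redo it with 90%. Plot each firefighter's difference between drinks, counting no bowel movement as zero, because a couple of bad afternoons can drive the average. Name a winner only if both calculations agree.

Support for this concern is limited and comes from milk drinks, so the lassi may do fine. Your weighings are how you check.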